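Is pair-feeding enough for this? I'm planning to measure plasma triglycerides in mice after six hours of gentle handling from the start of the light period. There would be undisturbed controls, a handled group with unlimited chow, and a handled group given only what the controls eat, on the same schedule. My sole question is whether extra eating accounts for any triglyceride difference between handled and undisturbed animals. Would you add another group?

Your three groups are enough.

More controls become useful when someone wants to say that whatever remains after pair-feeding is caused by lost sleep. Mice on this schedule can drop to about 5% below their customary weight while eating only slightly more, so equal food needn't mean equal energy balance. The picture isn't consistent across labs, and some see intake rise more than twofold. Anyone making that claim should track consumption and weight in their own colony and, if weight falls, try a sleeping group fasted to match.

You're asking only whether extra eating accounts for the difference, and pair-feeding removes exactly that. A fasted group would address a question you haven't posed.

Measure actual consumption, allowing for spilled chow, and bleed all groups at the same hour, right as handling finishes. If the freely fed handled mice eat more and the triglyceride difference disappears with pair-feeding, that supports extra eating as the explanation. If it shrinks, eating explains part, and if it persists unchanged, extra eating isn't needed to produce it. Run it as designed.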